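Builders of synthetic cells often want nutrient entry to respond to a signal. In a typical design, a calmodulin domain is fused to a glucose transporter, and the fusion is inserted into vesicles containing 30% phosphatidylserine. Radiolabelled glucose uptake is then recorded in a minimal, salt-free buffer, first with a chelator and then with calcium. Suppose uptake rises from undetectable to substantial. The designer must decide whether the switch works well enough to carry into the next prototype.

The decisive control is the transporter without calmodulin. Negatively charged vesicles in low salt may stop supporting uptake when their divalent cations are removed, so calcium can appear to operate a switch that does nothing. Evidence for this comes from a different carrier, and the inferred loss of membrane integrity is best checked by dye leakage.

Reconstitute both the fusion and its unfused parent with 5 mM EGTA and approximately 3 mM MgCl₂. Maintain 1.5 mM free Mg²⁺ through washing and in both assay solutions, buffered with 20 mM HEPES at pH 7.4. The off solution contains 5 mM EGTA, with additional magnesium to cover the bound amount, total EGTA × free/(apparent Kd + free). The on solution also contains about 6 mM CaCl₂, needs only about 1.5 mM total magnesium, and must have its pH restored.

If the parent remains inactive without calcium, raise magnesium until uptake levels off. Accept the design only if initial rates per incorporated protein respond in the fusion, but in neither the parent nor a folded fusion unable to bind calcium.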